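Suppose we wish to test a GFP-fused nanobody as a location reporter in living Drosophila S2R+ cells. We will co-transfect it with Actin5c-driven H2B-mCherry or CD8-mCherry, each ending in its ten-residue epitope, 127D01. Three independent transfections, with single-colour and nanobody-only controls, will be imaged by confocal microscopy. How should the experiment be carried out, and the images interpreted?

Consider what the nanobody meets after translation. It must fold in reducing cytosol, where its disulfide may not form. Many nanobodies tolerate this, and serious misfolding would show as aggregates in your nanobody-only cells. At roughly 40 kDa, the fusion should then diffuse through the cytoplasm and enter the nucleus.

Next it must reach its epitope. Tagged H2B is accessible in the nucleus, and because CD8 is a type I membrane protein, its C-terminal mCherry and tag face the cytosol, even during transit through the ER and Golgi. Neither target is hidden behind a membrane it cannot pass.

Once the sites fill, surplus nanobody stays diffuse. A severalfold excess could mask recruitment, but strong Actin5c expression of the targets makes this manageable.

I would start with about one part nanobody plasmid to three parts target, grow at 25°C, and image after two to three days on glass-bottomed dishes, in Schneider's medium at room temperature without added CO2. Acquire the channels sequentially, check bleed-through with your single-colour controls, and choose well-spread, moderately expressing cells. Compare nuclear-to-cytoplasmic and membrane-to-cytoplasmic GFP ratios with nanobody-only cells. Expect GFP to be diffuse throughout those controls, possibly with slight nuclear enrichment, to concentrate on chromatin with H2B, and to follow CD8 at the plasma membrane and internal secretory membranes. That target-dependent redistribution, matching mCherry, would show that the nanobody reports location in living cells. Targets lacking the epitope would formally confirm that recruitment depends on the tag.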